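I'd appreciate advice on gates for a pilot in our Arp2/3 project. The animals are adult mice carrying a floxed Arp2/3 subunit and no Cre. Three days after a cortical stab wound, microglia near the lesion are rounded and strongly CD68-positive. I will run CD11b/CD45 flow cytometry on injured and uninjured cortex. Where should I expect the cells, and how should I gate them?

Use the usual CD11b-positive gate on live singlets, leaving room for microglial CD45 to rise. Reactive microglia can stay CD45-low and lose CD11b when Arp2/3 has been missing since development, but your mice have no Cre, so the gene is intact. This is an ordinary injury response, in which CD11b should stay bright and CD45 often increases.

Set the baseline with uninjured cortex and include CD45-low to intermediate cells. Exclude CD3, CD19, Ly6C and Ly6G to reduce contamination by infiltrating cells, then compare both markers' intensities for each mouse.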